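Anyone testing a cancer drug would assume that a brighter viability dye meant growth. But give anti-androgens to prostate cancer cells starved of hormone, and resazurin can brighten with no extra cells, apparently because each one processes more dye.

Now take a microscopist, switching a liquid crystal with an electric field. The Raman signal changes more at one depth than another, yet much of that gap can come from the field altering the optics. Different mechanisms, but in each the treatment has reached into the measurement.

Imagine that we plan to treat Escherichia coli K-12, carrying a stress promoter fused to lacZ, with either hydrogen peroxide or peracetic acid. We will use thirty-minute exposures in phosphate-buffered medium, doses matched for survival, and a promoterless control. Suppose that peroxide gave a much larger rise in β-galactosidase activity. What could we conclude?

Only that peroxide yields more active enzyme. Our oxidants are like the drug, and comparing two of them is like comparing two depths, since the distortion needn't be equal. We know from mycobacteria that oxidants can lower LacZ activity, probably by damaging it or hampering translation. So I'd suspect that peracetic acid could be the better inducer and still lose.

Matched survival won't settle that, nor will solvent or promoterless controls. Rank the two by mRNA, using quantitative RT-PCR. And before you believe the enzyme, give each agent thirty minutes with preformed LacZ, and with cells carrying an unregulated fusion. The first should keep its activity, and the second its activity relative to mRNA.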